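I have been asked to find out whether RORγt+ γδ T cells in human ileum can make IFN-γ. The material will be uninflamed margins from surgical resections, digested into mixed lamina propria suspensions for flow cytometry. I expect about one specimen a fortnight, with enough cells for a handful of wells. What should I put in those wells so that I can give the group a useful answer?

My main concern is what a blank stain would mean. In mixed small intestinal suspensions from uninfected mice, this subset makes negligible IFN-γ with PMA/ionomycin or anti-CD3 alone, yet produces it when IL-23 precedes PMA/ionomycin. There, IL-23 at 40 ng/ml reveals more producers than IL-12 at 20 ng/ml, mainly cells that also make IL-17. Whether that ranking carries over to human cells is unsettled, so IL-23 is my starting candidate and the first specimen gets a comparison.

1. I will suspend the cells in supplemented RPMI 1640 with 10% FBS and divide them among four wells.
2. Using human cytokines, I will prime for 3 hours with nothing, IL-23 at 40 ng/ml, IL-12 at 20 ng/ml or a higher IL-12 dose. My own choice for that last well is 100 ng/ml.
3. All wells then get PMA at 50 ng/ml, ionomycin at 750 ng/ml and monensin (GolgiStop, 1 μl/ml) for a further 3.5 hours.
4. I will stain for viability and surface markers, then fix, permeabilize and stain RORγt, IFN-γ and IL-17A.
5. Within live single CD45+CD3+TCRγδ+RORγt+ cells, with B cells and αβ T cells excluded, I will count IFN-γ+ events with and without IL-17A.

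If the human cells behave like the mouse ones, the unprimed well will be nearly blank and the IL-23 well will beat the lower IL-12 dose. Should extra IL-12 close the gap, I will call the ranking dose dependent. Four blank wells would send me to check viability, cytokine activity and Tbet, which the mouse response requires.

I will order both cytokines now and run the four wells on the first ileum. If IL-23 wins, it becomes the priming step for the remaining donors, and I will report their IFN-γ as capacity under that stimulus.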